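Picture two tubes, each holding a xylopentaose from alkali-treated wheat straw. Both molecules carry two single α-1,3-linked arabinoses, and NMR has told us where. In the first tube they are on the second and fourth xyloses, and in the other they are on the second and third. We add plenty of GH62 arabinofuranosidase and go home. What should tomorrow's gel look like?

Going by linkage, you would say both bands shift. But always ask what the xylose next door carries. An arabinose or glucuronic acid there can stop GH62, even with generous enzyme and a long wait. So predict a shift for tube one and none for tube two. Then give fresh portions GH51, which should strip both, and run everything beside undigested material. The evidence is slim and reports conflict, so try a known pair like this with your own enzymes before you trust them on an unknown.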